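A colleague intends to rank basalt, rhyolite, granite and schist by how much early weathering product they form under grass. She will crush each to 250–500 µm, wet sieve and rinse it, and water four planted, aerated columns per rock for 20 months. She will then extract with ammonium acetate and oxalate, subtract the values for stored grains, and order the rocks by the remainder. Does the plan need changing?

Yes, the subtraction does. All four rocks give more to these reagents before such leaching than after, despite rinsing, so her remainders can be negative. Glass-rich basalt drops furthest and could rank last however much product it forms. One suspicion is that weathering eats away reactive surfaces left by the crusher, though it could also be that glass, carbonate or old weathering products are lost, aged or coated. Skipping the subtraction is no answer, because both reagents dissolve some original rock.

She should extract triplicates of each rock, with reagent blanks, at the start, a few months in and at harvest. A fall shows that stored grains are no fixed baseline, while a flat result could still hide a loss behind new products.

Where yields fall, my first bet would be replicated unplanted columns watered for the same 20 months. Planted minus unplanted yield gives the relative effect of grass on each rock. She should add those columns now, report extractable pools, and drop the ranking by amount of product.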